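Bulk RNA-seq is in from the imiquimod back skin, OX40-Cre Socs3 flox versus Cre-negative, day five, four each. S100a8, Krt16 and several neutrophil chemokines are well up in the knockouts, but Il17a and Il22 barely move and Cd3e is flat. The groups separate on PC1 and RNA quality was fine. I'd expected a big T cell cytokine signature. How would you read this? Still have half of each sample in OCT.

I read this as a stronger keratinocyte response to a similar amount of T cell cytokine, and my first suspicion is Socs3 deletion in the epidermis itself. OX40-Cre recombines extensively in healthy epidermis and hair follicles, so treat these mice as combined T cell and keratinocyte knockouts until you have checked your allele. Keratinocytes lacking SOCS3 have prolonged STAT3 signalling, which would give much this signature without extra IL-17 or IL-22.

There are two other explanations worth considering:

- Bulk sampling may have missed a T cell effect. These cytokine transcripts are sparse, thickened epidermis dilutes them, and they often peak before day five. Much of the IL-17 in this model also comes from gamma-delta cells, which could mask a CD4 change.

- The samples may differ in composition. More epidermis, a scratched area or a different hair cycle stage can drive PC1, so check sex, cage and batch, along with hair keratins.

Start with the raw counts for Il17a, Il17f and Il22, since near-zero values are uninformative. Then look at Il6, Il19, Il20, Il24 and the IL-36 genes, and at coverage of the floxed Socs3 exon. A clear loss of coverage in whole skin would be hard to attribute to T cells alone, although normal coverage would not exclude patchy deletion. Absent Tnfrsf4 reads would not exclude it either, since recombined skin need not express OX40.

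The OCT halves should give you the quickest answer. Cut sections for H&E, phospho-STAT3, Ly6G and CD3, and microdissect epidermis and follicles from thicker sections for PCR of the recombined allele. Make that quantitative, because a few infiltrating T cells can produce a band. Substantial epithelial deletion would be the key result, whereas strong phospho-STAT3 alone could be secondary to inflammation. Include untreated knockout skin when you can, to see whether the change precedes imiquimod.

If the epithelium is deleted, use reciprocal marrow chimeras to establish which compartment drives the phenotype, waiting eight to twelve weeks and confirming chimerism before imiquimod. A keratinocyte effect should follow the host and a T cell effect the donor, though dermal gamma-delta cells reconstitute poorly from adult marrow. If the epithelium is intact, run flow on skin and draining nodes around day three, separating IL-17 production by gamma-delta cells, conventional CD4 cells and Tregs.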